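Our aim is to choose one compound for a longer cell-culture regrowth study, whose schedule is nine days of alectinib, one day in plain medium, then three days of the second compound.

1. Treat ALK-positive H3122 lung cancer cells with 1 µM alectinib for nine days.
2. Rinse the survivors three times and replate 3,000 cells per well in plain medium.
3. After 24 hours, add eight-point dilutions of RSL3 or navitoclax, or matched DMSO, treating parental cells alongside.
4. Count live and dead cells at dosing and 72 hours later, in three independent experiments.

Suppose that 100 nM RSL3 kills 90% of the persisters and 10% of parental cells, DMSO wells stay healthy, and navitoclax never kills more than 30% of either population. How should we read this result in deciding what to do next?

The day in plain medium is the first thing I would question, because persisters can begin losing their drug-tolerant state once alectinib is removed. A washout could hide a vulnerability that exists only during ALK inhibition. That is plausible for navitoclax, since returning ALK signaling should lower BIM and leave cells less ready to undergo apoptosis. But the regrowth study has the same one-day gap, between the same nine-day and three-day treatments. The assay therefore tests the cells at the time that matters, and any sensitivity lost by then would be of no use in the study.

Next I wonder whether rinsing and replating simply leave the survivors dying. The healthy DMSO wells argue against that, and the weak navitoclax response makes general fragility unlikely. Different growth rates could distort a comparison based on metabolic signal, but counting live and dead cells at both ends separates killing from slow growth. A gap of 90% against 10% over three independent experiments is also far beyond ordinary counting error.

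Sparse plating can heighten sensitivity to RSL3, and the parental cells may gain some protection as they grow denser. That could contribute to the selectivity, although the two populations should still be at broadly similar densities when dosed. RSL3 also has targets besides GPX4, so these counts do not prove ferroptosis. Choosing the compound that kills more persisters does not depend on settling the mechanism, however.

I read the result as strong evidence that RSL3 is the better of the two compounds on this schedule. I am much less sure that it will prevent regrowth, since the remaining tenth could repopulate the culture, but that is the question the longer study exists to answer. I would go ahead with RSL3 at 100 nM, carrying over the plating conditions used here.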